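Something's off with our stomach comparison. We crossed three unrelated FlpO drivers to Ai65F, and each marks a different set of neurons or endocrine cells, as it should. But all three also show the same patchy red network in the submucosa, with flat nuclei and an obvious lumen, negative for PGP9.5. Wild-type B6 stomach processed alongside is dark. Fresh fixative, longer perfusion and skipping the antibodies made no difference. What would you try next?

I would look at stomach from an Ai65F mouse that has never been crossed to a driver. Your network is probably blood vessels, where Ai65F can make tdTomato without Flp in the gut, possibly through a leaky stop cassette. The reporter is what all three crosses share, and your B6 control lacks it. Dark B6 tissue and persistence without antibodies already argue against autofluorescence and staining artifacts.

Image two or three age-matched, reporter-only animals with identical settings, ideally with the same reporter copy number as your crosses. If the network appears, the reporter is responsible, so leave it out of all three expression maps. Check their pedigree and PCR the stop cassette if the red labeling is much broader, which would suggest inherited deletion. If they are dark, the labeling is probably Flp-dependent, perhaps from transient developmental expression, and crossing one driver to a different Flp reporter would help confirm the driver's role.

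In the same run, stain for CD31 and LYVE1, adding PROX1 if available. Lymphatics should have LYVE1 and nuclear PROX1, whereas blood vessels are strongly CD31-positive and generally lack both.

Your existing comparison is probably salvageable. Count only red cells that also carry PGP9.5 or an endocrine marker such as chromogranin A, and mask the vessels identically across groups. Avoid subtracting an average background, since the signal is patchy. If you need automated measurements from red alone, switch reporters, checking the replacement without a driver first.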